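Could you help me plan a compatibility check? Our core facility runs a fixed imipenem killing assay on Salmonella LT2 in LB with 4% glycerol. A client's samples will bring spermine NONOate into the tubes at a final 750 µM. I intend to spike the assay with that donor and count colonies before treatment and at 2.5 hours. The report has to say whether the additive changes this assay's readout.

Your spiking experiment in LB is the right test. I would ask for minimal glucose medium as well if you wanted to claim that nitric oxide does not protect LT2 at all, since a dose that barely protects Salmonella in rich broth can protect most cells in minimal medium. Your report concerns one fixed assay, so its own broth gives the relevant answer.

Dilute log-phase cells about 50-fold into fresh broth. Prepare untreated, donor-only, imipenem-only and combined tubes, using your assay's drug concentration. Include 50 µM CCCP with and without imipenem to show that the assay can register protection. Express each final count as a fraction of its starting count, and compare imipenem survival with and without donor.

If the antibiotic does not kill or CCCP does not protect, fix the assay and repeat. If the donor makes no difference, verify that it released NO. With those checks passed, accept the negative and write that 750 µM donor does not detectably alter killing in this LB-glycerol assay.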